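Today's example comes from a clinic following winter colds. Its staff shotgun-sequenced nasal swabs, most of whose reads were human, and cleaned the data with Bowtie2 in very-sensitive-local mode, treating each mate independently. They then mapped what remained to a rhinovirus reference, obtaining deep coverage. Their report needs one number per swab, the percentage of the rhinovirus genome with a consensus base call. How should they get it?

The usual approach is to filter once and analyse whatever survives, and its flaw is that the filter can determine the answer. That happens when you count bacterial species in host-rich material. With these settings, Sylph richness can fall by around two-thirds relative to default filtering, although the overall composition hardly shifts. Species near the detection limit rest on very few reads, so discarding those reads takes them off the list. For that question, you would run both filters on your real samples and compare the counts.

But look at what this clinic is reporting. It wants consensus coverage of one deeply sequenced virus. Nobody is tallying scarce bacteria. This filter typically removes very few viral reads, and viral consensus coverage is essentially unaffected by the choice.

So go ahead with the files you have. Call the consensus using your normal depth and quality thresholds, divide the number of called positions by the genome length, and multiply by 100. A second filtering run is unnecessary for this report.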